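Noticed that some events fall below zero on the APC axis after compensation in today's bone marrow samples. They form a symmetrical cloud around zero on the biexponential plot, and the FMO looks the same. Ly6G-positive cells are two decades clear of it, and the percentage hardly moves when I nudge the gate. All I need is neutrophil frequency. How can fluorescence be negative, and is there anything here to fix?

There's nothing to fix. A symmetrical cloud around zero that matches the FMO is just what a properly compensated negative population looks like, and with Ly6G two decades clear, your neutrophil frequency is sound.

The fluorescence itself isn't negative. The plotted value is what remains after the instrument subtracts its baseline and compensation subtracts the estimated spillover from other dyes. Both the measurement and the estimate carry random noise, largely from counting a limited number of photons. For a cell with essentially no APC signal, the result is therefore sometimes a little above zero and sometimes a little below. Cells that are bright in dyes spilling into APC spread further in both directions. The biexponential scale shows these values, whereas a log scale would pile them against the axis.

Overcompensation looks different, with a population sloping further below zero as another marker gets brighter. Your description doesn't suggest that, so leave the matrix alone. If the cloud looks squashed or takes up too much of the plot, adjust the biexponential width, which changes only the display.

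Put the gate in the gap, apply it across all samples, and report Ly6G+ cells, also CD11b+ if you stained for it, as a percentage of live singlets or live CD45+ cells. Make sure any parent gate drawn on that axis extends far enough to include the events below zero, because clipping them would shrink the denominator and inflate your neutrophil percentage.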